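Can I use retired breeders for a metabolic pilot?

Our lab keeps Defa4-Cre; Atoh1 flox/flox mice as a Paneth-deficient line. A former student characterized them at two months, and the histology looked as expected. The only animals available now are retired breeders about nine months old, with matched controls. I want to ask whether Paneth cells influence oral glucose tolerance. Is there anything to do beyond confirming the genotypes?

Validate the line again at nine months before attributing anything to Paneth cells. At that age, expect small intestinal enteroendocrine and goblet cells to be scarce or absent too, while the colon retains both. Enteroendocrine cells release incretins, so their loss could alter glucose tolerance by itself. Neither genotyping nor the old slides would warn you.

Take small intestine and colon from a few mutants and matched controls. Stain for chromogranin A, MUC2, DCLK1, and lysozyme, and count positive small intestinal cells per crypt-villus unit. The colon is your positive control for all but lysozyme. Don't take surviving DCLK1-positive tuft cells as reassurance, because the ileum can make them without Atoh1.

If the loss is broad, your pilot tests small intestinal secretory deficiency with the colon preserved. For your original question, breed a cohort for use at 6–10 weeks, validate it the same way, and back it up with an independent ablation method.

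The age effect is only thinly documented, in a TNF-overexpressing background, so your colony's timing may differ.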